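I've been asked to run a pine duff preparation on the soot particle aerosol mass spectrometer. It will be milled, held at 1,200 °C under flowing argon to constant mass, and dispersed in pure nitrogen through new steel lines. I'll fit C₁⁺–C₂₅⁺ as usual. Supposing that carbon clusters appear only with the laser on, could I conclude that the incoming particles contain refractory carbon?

Carryover from old smoke deposits is the obvious objection, but the lines are new.

I hesitate more over using an energetic probe as proof of what was there beforehand, because an active step can produce its own evidence. A kinase used to prepare protein crystals probably does so when it adds phosphate to a linker, which then impersonates the intended binding site. With fresh smoldering duff smoke, the laser probably makes char, exaggerating black carbon through C₅⁺ and heavier ions. There I would count only C₁⁺–C₄⁺.

But charring requires organic matter that has yet to carbonize. The furnace will already have driven off or carbonized all of it, and pure nitrogen adds no coating. So yes, the clusters would come from refractory carbon that entered the instrument. I'll fit the full series as planned and report it that way.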